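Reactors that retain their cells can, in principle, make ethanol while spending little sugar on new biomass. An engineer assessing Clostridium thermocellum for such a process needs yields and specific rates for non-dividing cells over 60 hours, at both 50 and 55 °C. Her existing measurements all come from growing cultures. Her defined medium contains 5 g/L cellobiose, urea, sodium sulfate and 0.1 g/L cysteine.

Growth should be arrested by sulfur limitation. Nitrogen starvation, though customary, brings fermentation to a halt after a day or so with around half the substrate unused. A requirement of glycolytic enzymes for ammonium is the suspected cause.

1. Prepare carefully deoxygenated medium with normal urea, no sodium sulfate and only 0.01 g/L cysteine. Exchange other bulk sulfates for chlorides.
2. Wash growing cells anaerobically and resuspend them at an OD600 of 0.6 to 0.7. Include complete-medium and cellobiose-free controls.
3. Take the start of the plateau, normally at OD 1.3 to 1.5, as time zero. Much further growth suggests sulfur carryover.
4. Follow both sugars, ethanol, acetate and lactate, which becomes a major product under these conditions.
5. Obtain fermented cellobiose by deducting half the molar glucose release from molar cellobiose consumption. Divide product by this amount for yield, and divide this amount per liter by biomass concentration and time for specific rate.

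Rates are tabulated by sampling period, since an overall average would conceal the steeper decline at 55 °C. The concentrations are not established optima, so a preliminary run should confirm that sugar and activity both last long enough.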